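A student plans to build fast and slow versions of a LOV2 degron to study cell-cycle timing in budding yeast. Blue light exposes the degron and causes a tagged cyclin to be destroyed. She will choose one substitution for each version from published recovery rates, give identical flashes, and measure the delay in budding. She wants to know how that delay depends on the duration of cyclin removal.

**What could mislead her?** Cyclin might disappear before illumination. Fast and slow mutations often leave the LOV2–Cre fusion LiCre active in unlit yeast. They may loosen the dark fold, or stray light may activate the protein.

**Do published rates give the duration?** Not reliably. LiCre's inferred deactivation changes much less with T418S than separately assayed LOV2 recovery does.

**What should she do?** Since findings vary among labs, she should test several degrons beside the parent, lit and unlit, discard leaky or unresponsive ones, and choose her pair after varying pulse period and illuminated fraction.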